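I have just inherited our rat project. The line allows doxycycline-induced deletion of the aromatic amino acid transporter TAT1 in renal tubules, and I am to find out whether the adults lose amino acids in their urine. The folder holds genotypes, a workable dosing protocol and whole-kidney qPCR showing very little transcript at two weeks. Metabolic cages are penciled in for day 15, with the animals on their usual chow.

What do I actually know about day 15? Only that the message is gone. Tubule cells live a long time, so most of the TAT1 already made could still be working, particularly in cortex, where the bulk of reabsorption happens. Normal urine would tell me very little.

I'll move collection to days 35–36, dosing both genotypes on days 0–10 and again on days 28–30. That timetable comes from a different transporter in mice, so I need pilot rats at two, four and five weeks. I'll blot cortical and medullary membranes separately, lest faster medullary loss flatter the result, and co-stain sections for B0AT1 to locate proximal tubules. I want normalized cortical signal down to about a tenth of control, and I'll confirm that again in the final animals.

Chow worries me too, since spare capacity could absorb the defect. By day 28, rats induced at the same age will go onto isocaloric 18% or 40% casein. After three days of cage habituation, I'll measure every urinary amino acid, because partner exchangers may also be affected.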